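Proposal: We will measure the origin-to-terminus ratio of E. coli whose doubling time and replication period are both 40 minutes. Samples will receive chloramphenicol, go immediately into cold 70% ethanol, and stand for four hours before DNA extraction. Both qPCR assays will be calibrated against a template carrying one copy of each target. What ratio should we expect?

Review: Unequal primer efficiency is the usual objection, but your calibration covers it. I paused instead over the four hours, since anything still active in a waiting sample can change it. A disulfide link between proteins, for example, can vanish despite a blocking reagent, probably because a buried cysteine stays reactive.

Living cells in chloramphenicol can likewise keep starting replication, which inflates origin counts after a runout. Laboratories differ on this, so such counts are upper bounds until checked against rifampicin plus cephalexin.

However, initiation needs a working cell, and yours are fixed in ethanol before the wait begins. No origin can fire and no fork can advance. Expect the ordinary ratio, two raised to the replication period divided by the doubling time, which here is 2. Proceed as written.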